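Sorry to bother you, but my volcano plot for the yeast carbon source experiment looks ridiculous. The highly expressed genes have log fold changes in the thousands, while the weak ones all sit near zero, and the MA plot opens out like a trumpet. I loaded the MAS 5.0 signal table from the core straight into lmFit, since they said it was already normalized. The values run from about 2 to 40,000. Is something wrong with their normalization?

Their normalization is probably fine. You just need to take logs. MAS 5.0 reports signal on a linear scale, and 2 to 40,000 is a typical range, but lmFit expects log2 values. Your logFC column is therefore a difference in raw signal, so a gene going from 10,000 to 20,000 shows 10,000 when it should show 1. The trumpet appears because raw scatter grows with intensity.

With probe set IDs as row names and only the signal columns in your table, run y <- log2(as.matrix(signal)), then fit <- lmFit(y, design). Apply your contrasts as before and finish with eBayes(fit, trend = TRUE), which lets the variance depend on intensity. The logged values should run from about 1 to 15.3. Discard the earlier gene list, since its p-values were affected too.

Expect the new MA plot to fan out somewhat at the dim end, because MAS 5.0 is noisy near background. If you have the detection calls, filter before fitting, keeping probe sets called Present in at least as many arrays as your smallest group. That preserves genes expressed on only one carbon source. If these are Yeast 2.0 chips, also drop the probe sets for the species you didn't use, as they cover both S. cerevisiae and S. pombe.

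To check the normalization, run boxplot(y) and see whether the medians roughly line up. If they don't, or the MA plot curves, use normalizeBetweenArrays(y, method = "cyclicloess"). If weak genes remain troublesome, ask for the CEL files and run RMA on them all together. Its output is already log2, so it can go straight into lmFit.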